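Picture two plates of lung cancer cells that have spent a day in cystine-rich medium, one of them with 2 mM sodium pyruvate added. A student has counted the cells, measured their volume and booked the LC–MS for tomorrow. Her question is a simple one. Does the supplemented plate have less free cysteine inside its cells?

Most people would cap the thiol with N-ethylmaleimide. But pyruvate holds cysteine reversibly, and even gentle capping drains that store, so the plates can look identical despite a real decrease. She should extract in plain 80% methanol and measure the permanent conjugates that cysteine formed with triose phosphates while the cells lived, 1DC and 3GC. She then divides each peak by its labelled standard and compares plates. This gives a relative surrogate with limited validation, so she must confirm that it follows cystine supply and that the triose phosphates stayed steady.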